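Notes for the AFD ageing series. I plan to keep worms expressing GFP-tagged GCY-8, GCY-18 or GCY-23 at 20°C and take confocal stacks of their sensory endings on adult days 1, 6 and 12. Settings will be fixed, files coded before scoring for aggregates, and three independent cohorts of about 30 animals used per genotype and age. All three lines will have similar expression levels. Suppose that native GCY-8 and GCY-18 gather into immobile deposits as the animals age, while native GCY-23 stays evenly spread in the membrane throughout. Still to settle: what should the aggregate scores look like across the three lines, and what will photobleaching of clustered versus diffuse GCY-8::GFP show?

Aggregate scores should rise from day 1 to day 12 for GCY-8 and GCY-18 and stay low for GCY-23. Bleached GCY-8::GFP clusters should recover little or no fluorescence, while diffuse regions should recover substantially as unbleached protein moves in along the membrane.

Could GFP itself be clumping in old neurons? It is normally quite soluble, and GCY-23 carries the same tag at a similar level in the same ending. Clumping driven by the tag would affect that line too, so it would not explain deposits in only two. The fusions should follow their native proteins, with poor recovery reflecting immobile deposits that barely exchange with the surrounding pool.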